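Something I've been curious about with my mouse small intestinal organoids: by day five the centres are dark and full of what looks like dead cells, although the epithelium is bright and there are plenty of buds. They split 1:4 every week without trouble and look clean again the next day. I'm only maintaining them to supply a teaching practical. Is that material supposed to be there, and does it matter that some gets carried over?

Yes, it's supposed to be there, and a little carryover doesn't matter. The epithelium renews itself every few days and sheds old cells into the lumen, just as it does in the mouse. Because an organoid is closed, those cells and mucus accumulate as a dark centre. Bright epithelium, plenty of buds and reliable recovery from a 1:4 split all indicate a healthy culture.

Splitting breaks the organoids open and releases the debris, which is why they look clean the next day. I'd keep your routine, with a few things in mind:

- For tidier domes, wash the fragments in 10 mL of cold medium and spin at about 150 to 200 g for three minutes, leaving much of the light debris in the supernatant.
- Split a day or two earlier if organoids start bursting, losing their buds or darkening in the epithelium itself before the week is up.
- For the practical, split three or four days beforehand to get good buds with fairly clear lumens. Freeze a few vials well ahead as insurance.

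It's also worth keeping a day six or seven well for the students to compare, since the dark centre is a nice demonstration of how quickly the gut lining turns over.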